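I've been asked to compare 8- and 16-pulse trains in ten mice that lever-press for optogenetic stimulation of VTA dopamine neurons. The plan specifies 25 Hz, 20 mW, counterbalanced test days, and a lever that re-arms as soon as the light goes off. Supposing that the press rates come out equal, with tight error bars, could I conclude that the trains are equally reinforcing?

What bothers me is that equality would be judged under just one, very generous, condition. An output that tops out early stays put while the thing driving it changes a great deal.

Immunologists meet this when a drug reduces the molecules that display antigen on a cell, yet T cells respond normally to a large dose of control peptide. There is probably so much peptide that the reduced display still suffices.

My generous condition is continuous access, and my upper limit is probably the speed of the mouse's paws. Eight pulses could be much the weaker reward and still reach it. Tight error bars wouldn't help. I could say only that both trains sustain similar pressing on this schedule.

Since immediate re-arming can mask a difference between trains, I'll add a 1 s lockout timed from train offset, where 16 pulses may hold up while 8 slip. Results are mixed across labs, with 3 s enough to suppress mice in one setup and rats elsewhere tolerating 20 s intervals, so I need my own pilot. I'll run uncued 10-minute blocks at 0, 1, 3, 10 and 0 s and score the last five minutes. If both trains stay high at 1 s, I'll lengthen the wait slightly, and if both collapse, I'll shorten it.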